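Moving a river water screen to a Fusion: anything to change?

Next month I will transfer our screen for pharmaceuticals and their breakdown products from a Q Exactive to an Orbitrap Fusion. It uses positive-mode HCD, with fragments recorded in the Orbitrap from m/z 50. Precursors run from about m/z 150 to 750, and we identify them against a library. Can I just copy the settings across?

Check the first mass, meaning that lower limit of 50, before you copy it. On a Fusion, fragments above roughly five times the first mass can be poorly detected, which spoils spectra for precursors above about m/z 250. Inefficient transmission of the whole ion range is the suspected reason. There is little to go on beyond some example spectra, and labs get different results, but this test works whatever the cause.

1. Infuse a drug standard near m/z 400 that fragments to ions both heavier and lighter than 250.
2. Go back and forth between first masses of 50 and 85 several times. Leave every other setting alone.
3. Compare absolute intensities, not percentages of the base peak. You are affected if ions above 250 are consistently stronger at 85 while those from 85 to 250 barely move.

If you are affected, 85 is a usable general setting, though nobody has established that it is ideal. You will know it is working when your standards show the expected heavy fragments and give good library matches.

You would lose ions below 85. If any identification depends on them, first try a separate scan or injection from 50. That costs cycle time or extra sample and run time, and the payoff is uncertain, so make sure the ions actually come back.

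Your largest compounds would need one more check, because 85 may still weaken fragments above about 425. If you rely on those, compare 85 with a higher start using a heavier standard. If they gain, try about one fifth of the heaviest fragment you need, such as 120 for 600. This extends the rule beyond its evidence and gives up more small ions.

For the general screen, switch to 85 if the heavy ions gain and the light ones hold. If there is no gain, copy 50 across.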